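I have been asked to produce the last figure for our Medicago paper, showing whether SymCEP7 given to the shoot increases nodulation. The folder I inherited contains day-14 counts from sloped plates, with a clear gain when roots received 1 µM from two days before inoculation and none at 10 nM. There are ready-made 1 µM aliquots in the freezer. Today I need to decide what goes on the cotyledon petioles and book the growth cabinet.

My instinct is to use those aliquots neat, but that would probably suppress and slow nodulation. Petiole delivery skips the root's endodermal barrier, so the inherited curve cannot set my dose. I should expect a gain between 10 pM and 10 nM, nothing detectable at 100 nM, and a loss at 1 µM.

I'll run tenfold steps from 1 pM to 1 µM, comparing each with water and making 10 nM my positive control. Only roots need the two-day lead. Shoots can start at inoculation, but apparently no later, though that evidence is thin.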